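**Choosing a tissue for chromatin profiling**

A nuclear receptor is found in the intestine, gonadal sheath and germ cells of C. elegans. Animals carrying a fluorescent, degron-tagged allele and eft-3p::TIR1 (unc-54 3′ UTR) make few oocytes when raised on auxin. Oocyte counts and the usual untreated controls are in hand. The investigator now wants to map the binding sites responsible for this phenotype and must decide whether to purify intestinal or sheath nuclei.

The receptor is also in germ cells, where this nominally somatic driver can strongly deplete targets. Both proposed preparations could therefore miss the relevant nuclei. Reports differ between laboratories, so check directly. Under the same treatment, measure germ cell fluorescence and calculate the fraction remaining as (test − background)/(reference − background), using untagged animals for background and tagged animals without TIR1 for reference. Then compare germline depletion (sun-1p) with intestinal (ges-1p) and sheath (lim-7p) depletion, measuring each likewise. Choose a somatic tissue when depletion there reduces oocyte numbers while preserving germline receptor.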